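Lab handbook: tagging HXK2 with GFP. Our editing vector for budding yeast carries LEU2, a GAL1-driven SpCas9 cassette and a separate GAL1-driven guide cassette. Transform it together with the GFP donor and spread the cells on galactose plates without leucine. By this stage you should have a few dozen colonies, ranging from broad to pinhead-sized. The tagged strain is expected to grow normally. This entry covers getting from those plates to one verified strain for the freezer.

A quick screen of the biggest colonies could convince you that tagging failed while correct clones sit untouched beside them. The vector's two GAL1 promoters can recombine, probably discarding editing machinery while keeping LEU2. Those cells outgrow neighbors burdened by Cas9 expression and repair.

1. Spread thinly and incubate for four to five days at 30°C. Crowding distorts size, and the useful colonies need time.
2. **Pick eight to twelve small, isolated colonies and leave the big ones.** This choice matters most, because even a harmless tag is more likely to be found among slow growers.
3. Write down sizes before restreaking, since that information is otherwise lost.
4. Run PCR from outside both homology arms and sequence clean positives. Smallness does not prove integration.
5. If you need a spare clone, screen ln(0.05)/ln(1 − p) more, rounding up, where p is your positive fraction. At one half, five picks give a 95% chance.
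6. Cure the plasmid and check growth against the parent. Lingering slowness suggests a petite or a harmful fusion.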